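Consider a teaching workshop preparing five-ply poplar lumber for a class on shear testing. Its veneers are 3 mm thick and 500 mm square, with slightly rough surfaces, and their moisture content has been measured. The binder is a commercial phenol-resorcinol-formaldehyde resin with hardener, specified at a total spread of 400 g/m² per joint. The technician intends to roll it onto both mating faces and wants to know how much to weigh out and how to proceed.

The technician's plan is sound. Coating both faces is a concern when veneers are hot-pressed with citric acid alone. There the wood's own polymers act as the adhesive, and poplar joints should pair a treated face with an untreated one to avoid delamination. This workshop uses a resin that cures into an adhesive layer of its own. Spreading it on both surfaces is ordinary practice and helps it wet rough wood.

1. Confirm that the measured moisture content and the room temperature are within the manufacturer's limits. Discard split sheets and brush away dust.
2. Calculate the adhesive per joint as area multiplied by spread rate. Here, 0.25 m² at 400 g/m² requires 100 g, so the four joints need 400 g altogether.
3. Combine resin and hardener in the stated ratio, allowing a little extra for the roller. Wear gloves and eye protection, and provide good ventilation.
4. Roll 50 g onto each mating face. The three inner sheets are coated on both sides, and the two outer sheets on their inward sides only. Check the spread by weighing.
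5. Build the stack with the grain running the same way, and close it within the permitted assembly time.
6. Apply the pressure, temperature and pressing time given for the product. A small, continuous bead of squeeze-out suggests adequate coverage.
7. Let the panel cure fully, condition it and cut the specimens. Look for open joints, then record both shear strength and the proportion of wood failure.

The calculation deserves the most care, because the specified rate covers the whole joint and must be shared between its two faces. Should a joint prove weak, investigate the usual causes, such as an incorrect mixing ratio, unsuitable moisture content, excessive assembly time or uneven pressure.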